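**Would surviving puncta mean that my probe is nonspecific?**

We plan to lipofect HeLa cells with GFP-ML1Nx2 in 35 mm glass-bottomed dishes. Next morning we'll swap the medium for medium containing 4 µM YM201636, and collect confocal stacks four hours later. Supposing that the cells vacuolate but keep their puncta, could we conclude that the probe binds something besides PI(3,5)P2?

**Best answer**

Your argument depends on a full dose arriving in a dish that has been emptied only once since another treatment. Aspiration leaves a film behind, and if that film brings the next compound out of solution, the cells get less than you pipetted.

Here the film contains transfection reagent, and YM201636 can precipitate readily with such reagents. That is a bench observation, with no known mechanism. Puncta could therefore survive through incomplete PIKfyve inhibition, and you would blame the probe. Vacuoles don't exclude this, since mild ones appear in four hours at 100 nM, a fortieth of your dose.

Wash at least three times before dosing, each time with about 2 mL of warm, drug-free complete medium, and treat controls identically. Dilute the drug in fresh medium. After dosing and before imaging, look for particles that the transfected vehicle dish lacks, and compare vacuolation in mock-transfected and untransfected cells. If you find precipitate or a weaker mock response, repeat with more washes before raising the dose or interpreting the puncta.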